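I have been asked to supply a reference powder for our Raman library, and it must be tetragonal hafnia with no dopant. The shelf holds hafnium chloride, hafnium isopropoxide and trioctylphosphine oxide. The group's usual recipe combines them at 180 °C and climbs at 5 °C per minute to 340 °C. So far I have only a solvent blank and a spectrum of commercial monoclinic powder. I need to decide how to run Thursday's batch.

That climb would hand me a second monoclinic sample. Crystals probably nucleate on the way up and grow into rods, so capping the final temperature will not help. I need the solvent to be hot before it meets any hafnium. I will premix equimolar amounts of the solids in the glovebox, bring the solvent to 340 °C under argon, and add the powder all at once behind the hood shield. For slightly smaller tetragonal dots I could use 390 °C. Diffraction must confirm the phase before I label anything.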